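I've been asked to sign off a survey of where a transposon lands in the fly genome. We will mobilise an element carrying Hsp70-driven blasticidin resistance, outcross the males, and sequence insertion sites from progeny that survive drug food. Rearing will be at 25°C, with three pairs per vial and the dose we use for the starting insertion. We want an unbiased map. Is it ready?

What bothers me is that we're moving a gene into many surroundings while counting on its uninduced activity staying adequate. That activity can depend on the neighbourhood. Wherever it is also the ticket into a sample, the quieter cases are liable to vanish before anyone counts them.

Our ticket is surviving blasticidin. Insertions at unfavourable sites could die along with non-carriers, probably from weaker expression, and I would then report those regions as places the transposon avoids. I can't tell how large that bias would be.

I do know that basal Hsp70 can suffice for blasticidin, as for G418 and puromycin, but that blasticidin resistance requires heat shock at some sites. Changing to hph would be no escape, since it can require heat even where the others don't. Marker and position both count.

So I'll hold the survey for a pilot on several independent insertions, identified by PCR without drug. Each outcross, plus non-carriers, gets a dose series and vehicle, with and without heat. Heated vials get 37°C for 30 minutes on days 1, 3, 5 and 7. I'll look for the lowest dose that kills every non-carrier while each cross gives about 50% of its matching vehicle yield. If some insertions still fall short, I'll identify carriers for the map by PCR instead.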